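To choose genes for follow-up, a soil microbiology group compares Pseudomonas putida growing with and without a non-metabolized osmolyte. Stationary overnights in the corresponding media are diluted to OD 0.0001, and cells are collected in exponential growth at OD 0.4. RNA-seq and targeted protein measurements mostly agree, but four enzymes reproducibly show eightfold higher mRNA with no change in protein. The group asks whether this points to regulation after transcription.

Begin with how each signal forms. Bacterial mRNA lasts minutes, so it reflects conditions at collection. Stable protein comes partly from the inoculum, whose share of the final biomass is f = starting density / final density.

Set the protein level in steadily growing controls to 1. If protein synthesis follows the mRNA ratio r, and the treated and control inocula contain levels T and C, then

protein ratio = [fT + (1 − f)r] / [fC + (1 − f)].

After one or two doublings, f is 0.5 to 0.25. A control overnight that had induced the same enzymes could then make fC large enough to conceal induction.

Here f = 0.0001/0.4 = 0.00025, corresponding to about twelve doublings. Even a C of 20 would contribute only 0.005 to the denominator. The inherited terms drop out, and the expression reduces to r.

The ordinary comparison therefore holds: eightfold more transcript should yield about eightfold more protein. These four enzymes fall well short, making post-transcriptional regulation the appropriate reading. The group should go on to measure their translation and degradation rates.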